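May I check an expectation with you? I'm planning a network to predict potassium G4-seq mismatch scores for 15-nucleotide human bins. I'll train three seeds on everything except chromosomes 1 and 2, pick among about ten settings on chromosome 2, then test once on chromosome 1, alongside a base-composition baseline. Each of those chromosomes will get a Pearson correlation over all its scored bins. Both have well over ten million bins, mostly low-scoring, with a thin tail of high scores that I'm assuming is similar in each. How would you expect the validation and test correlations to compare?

I'd expect them to be nearly equal. Both chromosomes are large, neither contributes to fitting the weights, and both were measured in the same assay. Choosing the best of ten settings favours chromosome 2 slightly, but with over ten million bins there is very little noise to select on, even allowing for correlated neighbours.

What about the skew? Pearson correlation can be driven largely by separating the thin high tail from the low background, so it needn't describe accuracy within either group. To open a gap between validation and test, though, the tails would have to differ appreciably, or be so sparse that a few loci dominated. You're assuming similar tails, which is reasonable for these chromosomes, and even a 1% tail would contain over 100,000 bins. The skew therefore acts on both numbers in much the same way.

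So the test correlation should land very close to validation, roughly within 0.01 or 0.02 as a guess, with small differences in sequence composition able to put either one ahead.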